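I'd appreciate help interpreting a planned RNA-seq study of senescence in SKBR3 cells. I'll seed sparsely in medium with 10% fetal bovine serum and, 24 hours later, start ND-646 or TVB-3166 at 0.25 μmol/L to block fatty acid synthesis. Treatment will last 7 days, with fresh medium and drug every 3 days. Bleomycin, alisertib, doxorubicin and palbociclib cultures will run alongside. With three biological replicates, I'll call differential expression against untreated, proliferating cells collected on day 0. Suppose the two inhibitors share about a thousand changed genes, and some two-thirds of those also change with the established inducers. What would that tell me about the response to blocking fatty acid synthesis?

My first thought is that every treated culture is a week older than the shared reference, so any effect of culture age would appear in every comparison and inflate the overlap. Could starvation or crowding account for some 650 genes? That would require substantial quiescence independent of the drugs. These cultures start sparse, receive fresh serum and nutrients every three days, and SKBR3 cells double only about every two days, more slowly under treatment. Unless the plates approach confluence, I'd expect a minor contribution. Untreated day 7 cells would be the likeliest to become crowded, so proliferating cells are a sensible reference.

I also wonder how specific the overlap is. Almost any arrest lowers replication and mitotic transcripts, which could supply hundreds of shared genes. That limits the label I can attach, although the resemblance would still be real.

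Provided the changes run in the same direction, I'd conclude that inhibiting either acetyl-CoA carboxylase or fatty acid synthase produces a common response, much of it shared with established senescence inducers. The remaining third contains candidates for lipid-specific effects. I'd call the response senescence-like, reserving senescence itself for arrest that persists after washout, supported by markers such as senescence-associated β-galactosidase.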